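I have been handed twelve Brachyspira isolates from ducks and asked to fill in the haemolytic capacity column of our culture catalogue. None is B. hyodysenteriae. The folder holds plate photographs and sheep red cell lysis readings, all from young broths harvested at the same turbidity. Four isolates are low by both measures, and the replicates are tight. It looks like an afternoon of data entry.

Before typing "weak", I need to see denser cultures. Some B. hyodysenteriae strains look weak on plates and at OD600 0.25, yet match a strong reference near 0.55. Equal turbidity and tight replicates would hide that perfectly well. I don't know whether these species behave similarly, so I'll choose early and later harvests from pilot growth curves, with matched strong and weak controls at each. Only isolates clearly below the strong control both times get entered as weak. Any that catch up become "strong, density dependent". Meanwhile, those four stay unresolved.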